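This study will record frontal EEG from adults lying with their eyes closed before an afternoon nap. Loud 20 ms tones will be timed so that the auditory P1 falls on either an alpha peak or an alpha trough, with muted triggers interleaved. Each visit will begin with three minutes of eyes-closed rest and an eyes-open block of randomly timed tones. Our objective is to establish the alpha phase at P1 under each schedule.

**Primary estimator.** All reported phases will be causal. Zero-phase filtering can reduce correct, opposite onset phases to a gap of a few tens of degrees by P1, probably through backward leakage of later evoked activity. Such convergence will not count as failed targeting.

**Calibration.** The resting spectrum, with its 1/f trend removed, will supply frequency f. Random tones will supply P1 latency L in seconds. Onset targets will equal (desired phase − 360° × f × L) modulo 360°, with peaks at 0°.

**Computation.** Raw windows ending at onset and at L will undergo the endpoint-corrected Hilbert transform. We will Fourier transform, zero negative frequencies, double positive frequencies, apply a causal 0.75f to 1.25f filter's complex response, invert, and extract the endpoint angle.

**Outcomes.** The onset average of exp(i × error), in radians, will give bias by its angle and consistency by its length. Sharing the trigger's algorithm makes these optimistic. P1 phases will indicate the prior rhythm's trajectory, since filter lag can hide resetting.

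**Control.** Both pipelines will process muted trials with the mean random-tone response added, testing whether convergence arises without resetting.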